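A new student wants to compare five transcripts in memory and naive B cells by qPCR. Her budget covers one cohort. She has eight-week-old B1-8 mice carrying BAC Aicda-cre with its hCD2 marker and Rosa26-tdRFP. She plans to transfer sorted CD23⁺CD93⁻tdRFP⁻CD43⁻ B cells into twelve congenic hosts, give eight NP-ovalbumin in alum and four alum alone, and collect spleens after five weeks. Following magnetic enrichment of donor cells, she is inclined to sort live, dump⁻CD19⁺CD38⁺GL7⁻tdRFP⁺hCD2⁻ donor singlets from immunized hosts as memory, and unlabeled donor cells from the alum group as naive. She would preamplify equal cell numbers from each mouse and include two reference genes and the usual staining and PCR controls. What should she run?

The main uncertainty is how far true memory cells will outnumber donor cells labeled for other reasons. If each host receives two million cells and a few percent persist, its spleen will hold perhaps 50,000 to 100,000. Only the lambda-bearing minority of B1-8 cells, roughly 5 to 10 percent, binds NP, and these might leave several hundred to a few thousand memory cells at five weeks. Meanwhile, tdRFP records any episode of Aicda expression. If just half a percent of surviving donors acquired it through environmental antigens or stray cre activity, they would contribute several hundred cells to the same gate.

These figures are loose, but the ranges overlap. Sorting tdRFP-negative cells before transfer removes earlier labeling, and the alum hosts will reveal how much arises afterward, but neither step removes those cells from the memory samples. The repertoire also affects the comparator, since about nine in ten naive donor cells would not recognize NP.

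Other concerns are smaller. Lingering germinal center cells and recently activated cells should be excluded by CD38, GL7 and hCD2 together. Rejection of reporter-bearing cells is possible, but would chiefly reduce yield, and a hundred or so cells should support preamplification of moderately expressed transcripts. Equal inputs and two reference genes reasonably cover differences in RNA content. Eight mice against four should resolve changes of severalfold, although subtle ones may be missed.

She should run the planned cohort with NP binding added to both final sort gates, staining on ice with NP-APC, since PE overlaps tdRFP. Memory cells would then be NP-binding, tdRFP-positive donors meeting her other criteria, and naive cells would be NP-binding, tdRFP-negative donors from the alum hosts, which should each supply a thousand or more. The NP reagent belongs only at harvest, because using it before transfer could stimulate the cells.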